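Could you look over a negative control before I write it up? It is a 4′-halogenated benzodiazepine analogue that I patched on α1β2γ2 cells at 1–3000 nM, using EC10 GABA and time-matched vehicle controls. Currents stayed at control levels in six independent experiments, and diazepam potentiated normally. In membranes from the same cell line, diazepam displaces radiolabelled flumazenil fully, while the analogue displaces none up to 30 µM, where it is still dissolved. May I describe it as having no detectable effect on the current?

Yes, go ahead. A flat curve can mislead when potentiation at the benzodiazepine site offsets inhibition elsewhere, particularly with 4′-halogenated compounds. That possibility normally calls for a full curve in flumazenil. Your binding data, though, show that the analogue leaves this site unoccupied even at ten times your highest recording concentration. It therefore produces no potentiation there that could hide inhibition.

Plot the vehicle-corrected ratio I(GABA + analogue) / I(GABA) with confidence intervals, and put the binding result beside it. Report no detectable modulation of α1β2γ2 at 1–3000 nM under your conditions.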